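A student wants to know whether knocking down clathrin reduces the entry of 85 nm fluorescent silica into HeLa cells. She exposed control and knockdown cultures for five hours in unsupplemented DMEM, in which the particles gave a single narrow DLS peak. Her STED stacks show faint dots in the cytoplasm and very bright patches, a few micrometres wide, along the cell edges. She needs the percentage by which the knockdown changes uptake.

Most people would first segment these stacks and divide one mean count by the other.

**1. Why would that ratio be unreliable?**

The patches are probably agglomerates, which silica can form on membranes in serum-free medium despite good DLS results. They saturate the detector and offer no minima for a watershed to follow. Reducing the excitation hides the faint dots, so neither group yields a usable count.

**2. How should she obtain countable cells?**

She should repeat both exposures with stock freshly diluted to about 50 µg/mL in DMEM containing 10% fetal bovine serum. After five hours, she should wash twice and fix. Because support for this approach is limited to one lung line, she should inspect a pilot coverslip from each group and reduce the shared dose if patches persist.

**3. How does she then calculate the effect?**

She deconvolves, applies Otsu thresholds and a watershed, and counts objects lying completely within the membrane outline. The percentage reduction is 100 × (1 − knockdown mean/control mean). It describes object counts with serum and may not hold without it.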